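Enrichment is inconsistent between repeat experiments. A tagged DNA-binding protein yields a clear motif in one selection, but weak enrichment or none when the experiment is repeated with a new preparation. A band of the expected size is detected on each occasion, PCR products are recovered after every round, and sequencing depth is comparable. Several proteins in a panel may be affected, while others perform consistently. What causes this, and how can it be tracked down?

The likeliest cause is variation in the amount of active protein. A band shows that the protein is present, but not that it is folded, and PCR products appear even from background DNA. Proteins with little activity to spare will therefore fail intermittently while robust ones keep working.

Run good and bad preparations side by side, in duplicate, with the same library, beads and buffers, plus a reliable protein and a no-protein control. If failure follows the preparation, compare soluble and bead-bound protein, and test a threefold dilution series by gel shift or pull-down qPCR, using the successful motif and a mutated version. Prepare protein cold, freeze single-use aliquots and add fresh reducing agent. For zinc fingers, include about 50 µM zinc and omit EDTA. Check whether the affected proteins share a family or preparation date.

If both preparations work, or duplicates disagree, suspect selection conditions. Standardise bead quantity, wash timing, salt and competitor, and check whether failures cluster by plate position. If both fail while the control works, consider storage damage too.

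Next, examine the reads from each round. A few dominant sequences indicate a bottleneck or contamination, calling for more input DNA or fresh reagents. Overamplification also weakens selection, so stop PCR before the plateau.

For persistent failures, try the isolated binding domain or another expression system. For human C2H2 zinc-finger arrays, choose wheat germ extract, which tends to yield motifs more often than human cell lysate or E. coli-based translation. Accept motifs reproduced with independent preparations.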